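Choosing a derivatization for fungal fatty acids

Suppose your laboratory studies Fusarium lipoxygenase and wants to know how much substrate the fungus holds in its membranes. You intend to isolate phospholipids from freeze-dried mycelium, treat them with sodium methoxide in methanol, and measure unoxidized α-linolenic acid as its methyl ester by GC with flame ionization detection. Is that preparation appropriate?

Yes. Methanol becomes a concern with a different sample, the ether extract obtained after the lipoxygenase FoxLOX has acted on α-linolenic acid. Handled in methanol, that mixture contains matching amounts of two 9-methoxy-16-hydroxy trienes, possibly through opening of an allylic epoxide. Such extracts warrant a solvent comparison before storage.

Here the analyte is the unoxidized fatty acid. It has no epoxide or allylic hydroxyl, and methoxide simply converts its glycerol ester into the methyl ester you want. This holds however the methoxy trienes arise, so a methanol-free control would add nothing.

Add a known amount of an esterified internal standard, such as a heptadecanoyl phospholipid, to the dry lipid. Transesterify under your normal anhydrous conditions, neutralize, and extract the methyl esters into hexane. Limit exposure to air, as for any polyunsaturated sample. Identify methyl α-linolenate with an authentic standard and calculate its amount from the response-corrected area ratio. Go ahead with sodium methoxide in methanol.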